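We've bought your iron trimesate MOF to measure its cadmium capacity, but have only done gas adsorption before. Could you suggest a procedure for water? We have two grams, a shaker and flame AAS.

Run a batch isotherm. Shake 20 mg portions with 20 mL of cadmium nitrate solution at eight concentrations from 5 to 500 mg/L Cd, in duplicate, for 24 hours. Use 0.01 M sodium nitrate and hold the pH near 5.5, since alkali precipitates cadmium and attacks the framework. Avoid phosphate buffers, and include MOF-free controls.

Record the final pH, centrifuge, filter, and dilute into 2% nitric acid for AAS at 228.8 nm, typically below 2 mg/L.

Uptake in mg/g is the concentration drop (mg/L) times volume (L), divided by dry mass (g). Plot it against final concentration and fit a Langmuir curve, extending the range if there's no plateau. A 48 hour sample checks equilibrium, while dissolved iron and powder XRD show whether the framework survived. A MOF that transforms in solution may release some captured metal, so early readings can be too high. Yours may not, but if uptake falls by 48 hours, keep sampling and report the settled value.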